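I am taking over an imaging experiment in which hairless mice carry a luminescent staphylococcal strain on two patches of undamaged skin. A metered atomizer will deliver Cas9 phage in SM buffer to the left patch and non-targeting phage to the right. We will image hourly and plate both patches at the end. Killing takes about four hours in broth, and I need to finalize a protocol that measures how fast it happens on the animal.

First, I'll replace the spray with a hydrogel that keeps both patches moist for at least those four hours. Atomized buffer will be gone in something like 15 minutes. Cells that have received the DNA probably can't express Cas9 well once dry, so I could spend all day imaging a functional phage doing nothing. A paired design won't fix that.

For each patch, I'll blend 10 µL of stock containing MOI × CFU particles into roughly 40 µL of sterile, antimicrobial-free gel, having checked that phage and strain tolerate it. I'll apply it by positive-displacement pipette under anesthesia, keep the two sides apart, and let each mouse recover alone without loose bedding. Extra animals will get phage-free gel.

The warm imaging stage could speed evaporation, so I'll time the moisture there. If covers are needed, every patch gets a clear, non-absorbent one, which I'll also sample at harvest.

Light output depends on metabolism, so the final log₁₀ CFU difference must confirm killing. Since hydration is only the likely explanation, I'll retain a buffer group to test the vehicle.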